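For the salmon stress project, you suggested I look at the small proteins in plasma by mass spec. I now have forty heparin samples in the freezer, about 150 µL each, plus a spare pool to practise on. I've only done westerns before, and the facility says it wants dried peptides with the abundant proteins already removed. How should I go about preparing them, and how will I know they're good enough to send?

I'd precipitate the large proteins with acetonitrile and digest what stays in solution, since antibody depletion kits made for humans are unreliable in fish. Start with three aliquots of your pool and a water blank.

Thaw on ice and spin out debris. In low-binding tubes, mix 40 µL plasma with 80 µL water, then add 180 µL acetonitrile, giving 60%. Don't substitute PBS or another buffer, since added salt can bring the small proteins down with the large ones. Vortex, bath sonicate for 10 minutes and spin at 14,000 g for 10 minutes. Dry the supernatant in a vacuum concentrator.

Redissolve in 20 µL fresh 8 M urea in 50 mM ammonium bicarbonate, and measure protein by BCA on a diluted aliquot. Treat with 5 mM DTT, then 15 mM iodoacetamide in the dark, each for 30 minutes at room temperature. Dilute eightfold with bicarbonate and digest overnight at 37 °C with 1:50 trypsin by weight. Acidify with TFA to below pH 3, desalt on C18 tips and dry. Keep western detergents away throughout.

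On a tricine gel, undigested extracts should look alike, with little above 30 kDa, and their bands should disappear after digestion. Run the pellets too, as the best percentage may differ for salmon. If small proteins are being lost, try more water, still at 60% acetonitrile, before lowering the percentage, which leaves more abundant protein in solution. Have the facility run the practice digests first, aiming for median CVs around 20% and under about 25% missed cleavages. Then prepare the forty in batches that mix stressed and control fish, each with a pool aliquot.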